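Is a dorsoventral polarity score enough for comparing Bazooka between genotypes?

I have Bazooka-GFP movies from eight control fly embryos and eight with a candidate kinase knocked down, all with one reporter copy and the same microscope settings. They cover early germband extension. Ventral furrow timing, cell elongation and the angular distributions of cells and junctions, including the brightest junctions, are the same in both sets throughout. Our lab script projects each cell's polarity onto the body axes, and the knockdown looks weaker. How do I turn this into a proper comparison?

You can use the script as it is. Projection causes trouble when conditions differ in deformation. For instance, the invaginating mesoderm pulls on the germband and turns its junctions, so removing that pull can change a projected score without changing recruitment. In your embryos, the orientations match, including those of the enriched junctions. Any loss from misalignment is therefore shared, and the usual comparison is sound.

1. Align the movies to the start of extension. Verify the alignment with something the knockdown does not affect, such as the first lateral ectoderm divisions if you recorded them and their timing is normal.

2. Select the same region and time window in every embryo, and subtract background in the same way.

3. Record each junction's mean intensity and its angle θ from the anteroposterior axis.

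4. Obtain the projected score for each cell and frame. If you fit I(θ) = m + a·cos2θ + b·sin2θ, this is simply a. Positive values mean enrichment on junctions running anteroposteriorly, as expected for Bazooka. Your script may use the opposite sign if it was written for myosin.

5. Average the cells within each embryo to get one curve per animal. Your sample size is eight per genotype.

6. Plot the genotype means with confidence intervals. For a single test, average each curve over the whole shared window and compare the two sets with Welch's t-test.

7. Report mean junctional intensity alongside the score, so readers can see whether Bazooka is also reduced overall.

If the interval for the difference excludes zero in the direction you saw, report weaker Bazooka polarity in the knockdown.

Published findings on how tissue forces influence junctional recruitment are inconsistent, and what holds at one stage may fail at another. If you add later movies or another genotype, overlay their orientation distributions before reusing this analysis.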